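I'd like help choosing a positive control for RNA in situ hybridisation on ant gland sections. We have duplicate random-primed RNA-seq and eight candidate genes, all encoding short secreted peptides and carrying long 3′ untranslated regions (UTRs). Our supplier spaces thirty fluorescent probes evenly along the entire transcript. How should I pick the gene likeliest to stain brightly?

This resembles a case where a total exaggerates one of its parts. Some such genes have plentiful UTR reads and few coding reads, for no known reason, so whole-transcript abundance can make a minor peptide look dominant.

That misleads only when the total stands in for coding RNA or peptide. Your probes sample the entire transcript, just as the total does. A candidate may well be rich in UTR RNA, but that RNA is also a target for your probes and belongs in the estimate.

Use ordinary whole-transcript TPM (transcripts per million). Average the two libraries, choose the highest of the eight, and order the standard probe set.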